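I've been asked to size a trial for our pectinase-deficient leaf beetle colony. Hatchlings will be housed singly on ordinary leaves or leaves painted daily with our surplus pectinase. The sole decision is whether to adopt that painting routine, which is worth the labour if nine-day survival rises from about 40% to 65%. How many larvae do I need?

This sets a whole preparation against nothing, so generic effects will be included. I'm reminded of α-synuclein, whose spots in lipid-disturbed yeast look special until an inert membrane-anchored protein forms them too. My larvae may likewise benefit from any exposed protein, even boiled enzyme, probably as food.

But that only misleads someone who assigns the gain to catalysis. We're deciding whether this routine yields more beetles, and a survivor counts equally whichever way it was saved. The total effect is exactly what I want.

Two groups will do. For 80% power at two-sided 0.05, n ≈ 7.85 × (0.24 + 0.2275)/0.25², so I'll randomise about 60 hatchlings to each.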